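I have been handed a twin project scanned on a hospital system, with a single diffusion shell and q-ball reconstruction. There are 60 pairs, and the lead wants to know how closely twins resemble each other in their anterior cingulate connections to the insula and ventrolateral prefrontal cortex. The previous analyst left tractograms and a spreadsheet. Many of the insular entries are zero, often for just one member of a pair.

I cannot treat those zeros as biological differences yet. Whatever the scanner or design, these fibers must cross the cingulum, forceps minor and anterior thalamic radiation. Those bundles can dominate broad q-ball functions, so I might be measuring whose streamlines happened to get across.

I will first look at the deep frontal white matter. If its orientations run mostly front to back, I will mask it, align everyone's voxels and orientations, and sample a few hundred common directions. For every voxel and direction I need the amplitude's standard deviation across people. The essential step is to divide each person's amplitude by that deviation, in native space and within the mask, so that faint but consistent directions gain weight. Then I will rerun anatomically constrained tracking with the original settings.

Support for this is thin, and it is untested with multi-tissue deconvolution, should we switch. I will look for an insular route through the extreme capsule and for gains concentrated in my two targets. I will then calculate twin correlations with and without the correction and report both.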